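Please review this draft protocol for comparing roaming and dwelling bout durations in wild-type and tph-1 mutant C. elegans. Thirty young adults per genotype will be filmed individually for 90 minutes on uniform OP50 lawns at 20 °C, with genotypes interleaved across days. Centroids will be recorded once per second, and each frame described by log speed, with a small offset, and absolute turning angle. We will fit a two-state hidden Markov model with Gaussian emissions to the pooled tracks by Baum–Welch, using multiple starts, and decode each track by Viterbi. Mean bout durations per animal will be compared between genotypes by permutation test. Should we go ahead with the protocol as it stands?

I see little to worry about in the sampling. Interleaving handles day effects, and permuting animals uses the right unit of replication. Multiple starts address poor local optima. Ninety minutes will truncate some long bouts, which limits how literally I can take the means, but both genotypes get the same window.

I am less sure what the decoded states will be. Roaming and dwelling last from tens of seconds to many minutes, whereas one-second centroid steps also capture pauses, reversals and body swings. Taking logs stretches differences among the slowest frames, and a small offset piles stationary frames into a narrow peak. Turning angle is mostly tracking noise when displacement is tiny, and it is bounded and far from Gaussian. Baum–Welch maximises likelihood, so it could well spend its two states on stationary versus moving frames. More starts would only find that split more reliably.

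Could Viterbi decoding smooth this away? It does penalise switching, but the penalty is learned from the same frames. The model treats observations as independent given the state, so a few correlated, extreme frames during a pause or reversal can outweigh that penalty and split a long bout. Mean duration is very sensitive to this: one false interruption roughly halves a bout's length.

I cannot assume the error cancels between genotypes. Loss of serotonin changes speed on food and other fine locomotor behaviour, so tph-1 animals may cross a pooled boundary at a different rate even within a true state. The permutation test would then correctly detect a difference in fragmentation, which I would misread as a difference in state persistence.

That risk is substantial enough that I would change the analysis before proceeding. I would keep the filming, but average speed and turning over windows of about ten seconds before fitting, and check the decoded bouts against a few blindly annotated tracks from each genotype before comparing durations.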